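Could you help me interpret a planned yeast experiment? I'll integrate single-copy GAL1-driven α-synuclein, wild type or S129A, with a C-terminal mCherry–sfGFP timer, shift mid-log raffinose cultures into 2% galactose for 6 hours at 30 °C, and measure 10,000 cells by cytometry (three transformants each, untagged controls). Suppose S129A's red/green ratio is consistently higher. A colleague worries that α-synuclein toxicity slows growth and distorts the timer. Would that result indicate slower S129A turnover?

Because sfGFP matures within minutes and mCherry much more slowly, a higher red/green ratio means an older protein pool. Your colleague's mechanism is sound in principle, since slower growth means less dilution by new protein and so a redder signal. To explain your result, though, S129A cells would have to grow appreciably more slowly than wild-type cells during the induction.

That is unlikely here. α-Synuclein toxicity in yeast depends steeply on dose, and marked growth inhibition generally takes multiple integrated copies or a high-copy plasmid. A single GAL1-driven copy is well tolerated, and six hours covers only roughly two or three doublings. Any small burden from galactose induction or the tag is shared by both variants. The pools may not have reached steady state, but both start from the same promoter at the same moment, so their ages are comparable.

So yes, a ratio that is consistently higher across your three transformants indicates slower turnover of the S129A fusion. Report it as a relative difference, since the ratio alone doesn't give a half-life.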